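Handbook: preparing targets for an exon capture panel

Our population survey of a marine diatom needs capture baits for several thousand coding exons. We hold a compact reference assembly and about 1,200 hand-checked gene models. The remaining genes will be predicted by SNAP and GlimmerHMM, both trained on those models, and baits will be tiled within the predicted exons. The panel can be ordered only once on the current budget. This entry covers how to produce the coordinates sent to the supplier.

Choose the length of DNA flanking the training genes separately for each predictor before designing any baits. A poor choice can cost SNAP up to roughly ten points of exon accuracy, which means missed targets and wasted baits, while GlimmerHMM may barely respond.

1. Withhold one chromosome's models for testing and another group for tuning, so the final estimate stays independent.
2. Export the remainder with 250, 500 and 1,000 bases per side. Adjust exon coordinates and check gene counts, so only the flanks differ.
3. Train both programs on each version and predict the tuning chromosomes. Evidence for any particular length is thin, so our diatom must decide.
4. Within curated start-to-stop spans, count exons with both edges right. Divide by reference exons for sensitivity and by predicted exons for specificity. Ignore outside calls, which may be real.
5. Pick each program's length on these exon scores, because baits target exons and whole-gene scores can conceal the loss.
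6. Resample the training genes to check that the choice holds, score the test chromosome once, and then generate the supplier's coordinates.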